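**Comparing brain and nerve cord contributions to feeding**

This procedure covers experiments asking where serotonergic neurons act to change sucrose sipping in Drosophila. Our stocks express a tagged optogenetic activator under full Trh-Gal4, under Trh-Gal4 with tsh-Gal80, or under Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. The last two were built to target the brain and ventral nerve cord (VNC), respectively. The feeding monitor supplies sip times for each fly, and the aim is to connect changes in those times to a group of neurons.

1. **Image the flip-out brains before interpreting behavior.** Co-stain the effector tag and serotonin in several flies of the assay genotype. Count lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells, assuming they are included until shown otherwise. A few can remain, and the SEL cells lie where sugar-responsive neurons are found. Calling this stock VNC-specific could therefore misplace a feeding effect.

2. **Assay all three genotypes side by side.** The full driver provides the reference. Do not infer one restricted pattern by subtracting the other, because they may share brain neurons.

3. **Include fed and roughly 24-hour-starved flies.** A change in hungry animals may be slight or missing in fed ones.

4. **Tie illumination to food contact.** Use about two seconds at a titrated intensity, since VNC serotonin also slows movement. Unlit siblings and illuminated genetic controls account for genotype and light effects.

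5. **Analyze sip lengths and the gaps between sips separately.** They can respond differently. Use Cohen's d, the mean difference divided by the pooled standard deviation, for approximately normal data. Otherwise calculate Cliff's delta as P(test > control) − P(test < control).

6. **Compare directions without inferring location.** In starved flies, the intersection may lengthen sips while broader activation shortens them. A small brain subset opposing the whole population could produce that reversal.

7. **Name every labeled group.** If imaging and behavior support it, write: "Joint activation of VNC neurons and a few SEL and PLP neurons prolonged sips after starvation." The experiment stimulated them together, so the conclusion must cover them together.

8. **Separate the groups before narrowing the claim.** Drive SEL neurons selectively, or eliminate residual brain expression and repeat. A VNC assignment requires the effect to persist with brain expression confirmed absent.

Evidence is limited to males eating sucrose, with SEL identity inferred from position. Feeding promotion by SEL cells and indirect effects of slower movement remain hypotheses. Image each new driver, since it may leave different brain cells or none.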